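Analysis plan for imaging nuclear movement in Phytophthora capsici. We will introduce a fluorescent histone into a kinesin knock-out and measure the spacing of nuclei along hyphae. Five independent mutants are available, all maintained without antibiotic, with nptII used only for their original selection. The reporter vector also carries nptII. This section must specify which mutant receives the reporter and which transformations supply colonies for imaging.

Eligibility will require no growth on G418 and no nptII transcript by controlled RT-PCR. Genomic PCR will exclude nobody's line, since detectable DNA need not confer resistance. In P. sojae P7063, a PCR-positive knock-out meeting both criteria can be reselected with fresh nptII, whereas weak resistance produces many false positives. Because that may not carry over to P. capsici, our first transformation will be a trial, with some of the same protoplasts plated on G418 without plasmid. If colonies arise only with plasmid, we will verify them for imaging. If no mutant gives a clean background, we will change markers.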